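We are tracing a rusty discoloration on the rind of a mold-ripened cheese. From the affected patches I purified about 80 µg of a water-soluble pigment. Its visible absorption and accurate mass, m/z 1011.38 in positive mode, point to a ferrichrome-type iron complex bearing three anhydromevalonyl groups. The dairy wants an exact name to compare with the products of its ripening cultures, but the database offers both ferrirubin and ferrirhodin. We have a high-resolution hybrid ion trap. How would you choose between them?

Strip the iron from the pigment, and then fragment the protonated ligand. With the metal bound, ferrirubin (trans) and ferrirhodin (cis) give similar spectra. Without it they behave differently enough that you should not need chemical degradation.

1. Dissolve part of the pigment in water, add excess 8-hydroxyquinoline, and hold it at 60 °C for 30 minutes. Save the rest, as this is a milligram-scale recipe and your recovery is uncertain.

2. Extract with chloroform five times. Retain the aqueous layer and desalt it on C18, which also clears any remaining salt from the rind.

3. Infuse in positive electrospray mode. The signal should have moved down by 52.91 Da to m/z 958.47. Select this ion, avoiding sodium or other metal adducts.

4. Collect ion trap fragments at about 35% normalized collision energy. Repeat somewhat higher and lower to make sure your reading is stable.

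5. Name the pigment ferrirubin if a busy spectrum contains a strong 828.399, typically more than half as tall as the largest peak. The ligand has lost a hydroxyornithine residue (130.074 Da) from its interior without giving up any acyl group. Look also for acylhydroxyornithine loss at 716.35, and for smaller peaks at 759.39 and 629.31, where serine leaves with an acyl group or acylhydroxyornithine.

6. Name it ferrirhodin if you see little besides 846.42, 734.37 and 622.32, which mark successive anhydromevalonyl losses of 112.052 Da.

7. Verify any 828 peak at a resolving power near 100,000. Subtract its mass from the measured precursor mass, which reduces calibration error. A difference of 130.063 Da means acyl plus water, a minor cis pathway.

Tell the dairy that the geometry was assigned by MS/MS. The distinction is supported by very few compounds and is untested for molecules containing both geometries, so compare an ambiguous spectrum with authentic standards.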